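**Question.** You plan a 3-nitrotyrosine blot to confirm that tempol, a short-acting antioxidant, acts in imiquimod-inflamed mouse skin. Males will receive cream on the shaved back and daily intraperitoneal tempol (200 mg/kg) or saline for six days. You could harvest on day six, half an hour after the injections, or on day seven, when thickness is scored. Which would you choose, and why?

**Model answer.** Injection stress might seem a concern, but the saline controls share it. More important is that one option leaves a day between a brief intervention and its measurement. Living tissue can erase a difference in that time. Activated macrophages, for example, release certain cytokines in an early burst, so medium collected only on the second day makes distinct subtypes seem alike.

Here inflammation outlasts each dose, and probably replaces nitrated proteins as they turn over. A day-seven blot would make an active drug look inert.

Choose day six. Tempol lowers skin 3-nitrotyrosine within 30 minutes, but the signal regains diseased levels by 24 hours, even when pathology improves. Stagger drug and saline injections so that every mouse is euthanized 30 minutes after its own, and snap-freeze the skin immediately.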